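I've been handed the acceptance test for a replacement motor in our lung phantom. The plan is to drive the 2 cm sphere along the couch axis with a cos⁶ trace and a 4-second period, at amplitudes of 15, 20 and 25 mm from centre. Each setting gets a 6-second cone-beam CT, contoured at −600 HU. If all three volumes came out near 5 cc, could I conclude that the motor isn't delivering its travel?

I would be inferring the extent of a movement from an image that favours wherever the object dwells. The far reaches of a quick excursion fall into very few projections and barely survive reconstruction. A flat response can therefore come from the imaging even when the movement grows.

Here the sphere dwells at exhale, and extra travel adds only smears that I can't contour. I could end up rejecting a perfectly good motor.

In fact, 5 cc is what a working drive should give. For this sphere, the fast contour follows the 4DCT maximum intensity projection (MIP) as far as 10 mm amplitude, but has collapsed by 15 mm to a plateau near 1.2 times the static volume, 40% of the MIP or less. All my settings lie on that plateau.

I'll measure the rod's travel directly, looking for 30, 40 and 50 mm. For imaging evidence, I'll use 4DCT MIPs, which should approach 13.6, 16.8 and 19.9 cc.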